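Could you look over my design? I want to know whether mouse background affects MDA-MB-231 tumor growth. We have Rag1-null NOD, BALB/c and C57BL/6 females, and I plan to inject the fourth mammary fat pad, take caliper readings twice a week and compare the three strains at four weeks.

Add a subcutaneous flank group for each strain, in separate mice, making six groups. With this line, Rag1-null strains differ in the flank, where tumors are largest in NOD and smallest in C57BL/6, yet show no detectable difference in the fat pad. Your design could make a real strain effect look absent.

Keep the fat pad groups too. Losing host stromal integrin α11 reduces the same line's growth there without a detectable subcutaneous effect, so neither site reveals every host effect.

1. Randomize age-matched females to site within each strain.
2. Inject 2.5 million cells in 100 µL of Dulbecco's phosphate-buffered saline, all from one preparation.
3. Match implantation procedure and pain relief. If the fat pad requires an incision, use an equivalent one for the flank.
4. At four weeks, confirm placement and weigh the tumors, since calipers can mismeasure those in the fat pad.
5. Fit strain, site and their interaction, and test the interaction directly.

Report the strain comparison for each site, and attach the site's name to any null result.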